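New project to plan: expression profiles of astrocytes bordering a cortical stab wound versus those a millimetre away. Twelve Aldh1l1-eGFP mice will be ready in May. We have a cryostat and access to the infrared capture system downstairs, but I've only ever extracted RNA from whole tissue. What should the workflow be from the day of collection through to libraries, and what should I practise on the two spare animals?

I'd use unfixed, sucrose-preserved brains. Soluble eGFP is usually weak in plain fresh-frozen tissue, and fixation costs RNA yield and quality, whereas sucrose keeps bright cells visible through dehydration.

Perfuse with 20 ml RNase-free PBS, then 20 ml of 20% sucrose in PBS, and immerse overnight in cold 30% sucrose. Freeze in isopentane at −40°C and store at −80°C. Cut 8 µm sections onto uncharged glass, keeping them at −80°C for two days at most. Take slides straight through 70%, 95% and two fresh 100% ethanols, one minute each, then xylene twice for five minutes. Vacuum-dry for at least an hour and capture within three hours of removal, at low humidity.

Collect about 400 cells per zone, within about 150 µm of the wound and a millimetre away, matching cortical layers. Lyse caps immediately, extract with PicoPure plus DNase, and make random-primed, picogram-input libraries. Process each mouse's pair together, and aim for 25 million reads each.

Your reporter may be too dim for this preparation, so before freezing the cohort, use the first spare to test GFP visibility after complete drying. Practise lifting cells and check section scrapes for a RIN around 7 or better. If GFP vanishes, try rapid immunostaining with RNase inhibitor, or light paraformaldehyde fixation before freezing with an FFPE extraction kit.

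Wound the second spare and rehearse through to libraries, as scar may lift differently. Compare Aldh1l1, Cx3cr1 and Snap25 against whole cortex, because microglial carryover near the wound can masquerade as an astrocyte response. If purity is poor, sorting GFP cells from small punches is cleaner, at the cost of spatial precision.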